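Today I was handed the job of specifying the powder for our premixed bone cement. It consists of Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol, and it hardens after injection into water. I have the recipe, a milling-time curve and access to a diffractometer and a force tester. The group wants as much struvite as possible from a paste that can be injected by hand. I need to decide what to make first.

I should keep the Mg3(PO4)2 coarse, near 13 µm. Milling everything finer would leave conversion about the same and could replace nearly all the six-water struvite with one-water dittmarite. Getting water inside apparently matters more than surface area, even in small specimens.

If injection is difficult, I will swap about a quarter for 3–4 µm powder, sacrificing some struvite for better flow. Because the evidence covers only one recipe, I will check plateau force and Rietveld phase fractions myself, with salt content and powder-to-liquid ratio fixed.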